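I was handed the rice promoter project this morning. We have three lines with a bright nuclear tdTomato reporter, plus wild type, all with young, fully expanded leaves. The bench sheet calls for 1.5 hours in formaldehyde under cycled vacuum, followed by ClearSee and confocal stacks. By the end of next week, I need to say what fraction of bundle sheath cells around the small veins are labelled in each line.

My count depends on labelled nuclei staying visible, so I should think about when they wouldn't. Rice blades can clear beautifully and still lose their fluorescence if the fixation doesn't suit the protein, possibly because fixative crosses the surface poorly. With mClover3, I would have to scrape first and fix for three hours. With mNeonGreen, neither scraping nor an overnight fix would be enough, and I would image live.

These plants carry tdTomato. Like mTurquoise2 and mKOκ, it holds up after 1.5 hours, which is just what the sheet provides. I have no reason to scrape or fix for longer, so I'll follow it as written.

Tomorrow I'll make 4% formaldehyde from paraformaldehyde, add Silwet L-77 to 0.1%, and cut 5 mm segments straight into it. I'll sample the same part of the blade on every plant, including wild type.

The tubes will stay under vacuum at room temperature for all 90 minutes. I'll release and reapply it five times at the start and then every quarter of an hour, going by the timer even if the pieces sink early.

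After two one-minute washes in phosphate-buffered saline, they go into ClearSee, which is 10% xylitol, 15% sodium deoxycholate and 25% urea, all w/v. I'll rock them gently at room temperature and change the solution on day two. Four days should do for leaves this young, whereas old ones could have taken four weeks.

At the microscope, I'll make my routine first check of a known positive against live and freshly fixed pieces of that leaf, at equal settings and depth. Then I'll set the background threshold from wild type, collect matching stacks, and divide labelled bundle sheath cells by all those examined in each plant. That fits the deadline, so I'm booking the confocal.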